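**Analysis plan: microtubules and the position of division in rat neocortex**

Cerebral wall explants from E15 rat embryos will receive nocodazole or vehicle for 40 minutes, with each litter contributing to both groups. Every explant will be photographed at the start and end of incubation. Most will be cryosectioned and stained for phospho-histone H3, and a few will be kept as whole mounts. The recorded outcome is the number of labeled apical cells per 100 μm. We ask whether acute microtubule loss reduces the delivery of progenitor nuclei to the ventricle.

Each density arises from two measurements, a cell count and a traced length, and the drug can alter both. Microtubules hold progenitors in a tall, narrow shape. After brief depolymerization, the wall becomes thinner and the apical surface can extend about 1.2–1.3-fold. An unchanged population of mitoses would then appear about a fifth sparser. Our primary outcome will therefore be density corrected for expansion.

1. We will trace the apical contour on each pair of photographs, between identical landmarks and along the direction of sectioning. Windows of fixed width will not be used for this, since they conceal lengthening.
2. We will divide final by initial length. The expansion factor, s, will be this ratio in treated explants divided by the mean ratio in vehicle. If photographs are unusable, s will be treated length over control length between matched landmarks in fixed littermates.
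3. For every treated explant, we will compute **corrected density = s × 100 × count / traced length in μm**.
4. Because findings from other laboratories are mixed, the analyst will verify spreading in our material from wall thickness and en face ZO-1 outlines in the whole mounts.
5. Mean endfoot area will show whether a length correction suffices. An area ratio near s supports it. A ratio near s² indicates equal spreading across the section plane, in which case our constant-thickness sections require s² as the multiplier. This could reverse the direction of the effect.
6. We will report raw density, s and corrected density together. Confidence intervals will come from resampling litters and recalculating s each time.

Only the corrected difference will be interpreted. A remaining shortfall will be described as compatible with impaired apical nuclear migration, or as unresolved if its interval includes zero. Since nocodazole may also hold cells in mitosis, any estimate of blocked arrivals will await live imaging.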